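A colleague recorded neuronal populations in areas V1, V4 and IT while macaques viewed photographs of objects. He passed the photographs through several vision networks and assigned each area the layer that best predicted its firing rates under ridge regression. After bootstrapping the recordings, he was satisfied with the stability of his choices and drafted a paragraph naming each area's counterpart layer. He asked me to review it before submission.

Repeat the assignments with representational similarity analysis, choosing the layer whose pairwise image dissimilarities best rank-correlate with each area's. This penalizes extra features that regression can weight away, so it may reliably favor different layers. Your bootstrap cannot detect that.

Correlate relative depths between the metrics over all network-area pairs, and compare this with each metric's agreement across independent recordings. Poor replication means noise, while strong replication with weak agreement between metrics means the metric is shaping the answer. Keep only shared conclusions in your paragraph. You may be left with the order of the areas.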